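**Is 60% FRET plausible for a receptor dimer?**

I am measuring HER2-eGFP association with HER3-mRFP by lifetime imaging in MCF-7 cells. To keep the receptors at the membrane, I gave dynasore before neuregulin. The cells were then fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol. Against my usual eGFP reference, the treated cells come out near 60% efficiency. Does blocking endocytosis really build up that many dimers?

You may be timing the dynasore's own fluorescence. It emits in both your channels and can survive every step you listed, ending up throughout the Mowiol. That can make a 2.0 ns donor read about 0.7 ns, whereas receptor dimerisation might shorten it by only a tenth or so.

Open the raw images and look for glow between cells. Then prepare empty wells, untransfected cells and HER2-eGFP-only cells, each with drug or vehicle, and process and image them identically. A drug-dependent lifetime drop without any acceptor cannot be transfer to mRFP.

Resist using that treated donor-only value as your new reference. The fraction of light coming from the drug differs with expression and donor quenching, so it won't divide out.

If you have polarisers, excite eGFP and measure red-channel anisotropy. True transfer lowers it along with lifetime, while immobilised dye tends to raise it.

This interference is not well mapped across protocols, so let your controls decide. If drug light dominates, report FRET as unmeasurable and try dominant-negative dynamin.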